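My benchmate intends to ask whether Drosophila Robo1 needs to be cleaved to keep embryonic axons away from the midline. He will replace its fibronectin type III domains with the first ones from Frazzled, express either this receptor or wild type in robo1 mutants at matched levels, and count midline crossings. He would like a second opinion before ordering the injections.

This replacement causes trouble when it is carried over to Robo3. There, in cultured cells, it leaves the cleavage pattern as it was and removes detectable binding to RPTP69d, a partner that increases Robo3 at the surface. A defect from that construct cannot be pinned on shedding alone.

Your receptor, however, is Robo1, the very protein that this design makes uncleavable. You are borrowing nothing from a paralog, and wild-type rescue at matched expression is the right comparison. Keep the construct and order the injections.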